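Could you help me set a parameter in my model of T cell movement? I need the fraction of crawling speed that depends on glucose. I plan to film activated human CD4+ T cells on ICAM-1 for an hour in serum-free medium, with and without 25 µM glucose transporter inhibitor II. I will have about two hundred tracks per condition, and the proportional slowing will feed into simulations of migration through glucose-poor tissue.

Your parameter is only meaningful if the slowing comes from losing glucose. In these cells, over short periods without serum, inhibitor II shuts down glycolysis at 25 µM but also reduces oxygen consumption from 12.5 µM. Your simulations could end up blaming glucose for a respiratory effect. Going lower or swapping drugs is no guarantee: at 1 µM, inhibitor II raises oxygen consumption and WZB117 lowers it. Findings vary among laboratories, so measure your own cells first.

Take baseline oxygen and acidification rates with 1 mM glutamine and no glucose, bicarbonate or serum. Follow separate wells for 24 minutes after injecting vehicle or 1, 5, 12.5, 25, 50 or 100 µM inhibitor. Then supply 1 g/L glucose, followed by 4.5 g/L 2-deoxyglucose to confirm glycolytic acidification.

You want viable cells with little glucose-driven acidification, whose oxygen use equals time-matched vehicle before glucose and is at least as high afterwards. Confirm this in your imaging medium. There may be no such dose. In that case, keep the drug-derived fraction out of the model and try estimating it by removing and restoring glucose.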